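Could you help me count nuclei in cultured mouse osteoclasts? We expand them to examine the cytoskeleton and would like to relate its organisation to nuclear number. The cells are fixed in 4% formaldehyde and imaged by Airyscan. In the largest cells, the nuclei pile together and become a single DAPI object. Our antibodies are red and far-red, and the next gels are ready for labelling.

I would spend one gel testing a nuclear rim stain that can be subtracted from DAPI, since a stricter threshold alone trims nuclei and may leave them joined. This comes from malaria-infected red cells, and I cannot promise it transfers to osteoclasts.

Equilibrate the gel in PBS, block for 30 minutes with 3% bovine serum albumin (BSA), then complete the primary incubation and washes. Divide it between two solutions of 10 µg/mL DyLight 488 NHS ester plus DAPI and secondaries. Make one in plain PBS and the other in 3% BSA/PBS.

That difference is decisive in infected red cells. Leaving albumin out to spare the dye highlights concentrated protein, while keeping it in the staining bath outlines membranes.

After 2.5 hours of gentle shaking at room temperature under foil, wash for three 10-minute periods in PBS/Tween-20 and return to water. Image every 0.2–0.3 µm. If BSA produces rims, subtract green from DAPI and build surfaces with an automatic threshold. Adopt this only if interiors survive and the objects agree with manual counts.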